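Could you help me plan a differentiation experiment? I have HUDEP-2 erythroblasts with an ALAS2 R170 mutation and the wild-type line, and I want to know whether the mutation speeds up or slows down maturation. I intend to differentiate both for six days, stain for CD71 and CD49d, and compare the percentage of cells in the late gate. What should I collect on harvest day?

Collect cells for slides as well as for the cytometer. In these heme-deficient mutants, both markers are lower than in wild type at day six, which would normally mean a later stage. Stained slides, however, show a smaller share of mature erythroblasts. Your late gate alone therefore cannot tell you that the mutation speeds maturation. Having two markers does not protect you, because one disturbance can move both.

1. Grow the lines side by side and divide each harvest in two.
2. Run your antibody panel on one portion.
3. Stain slides of the other with May-Grünwald-Giemsa and count the cells at each morphological stage.
4. Present the stage proportions next to the marker results for each line.

Which readout is biased remains open, since cells short of hemoglobin may simply look younger when stained. As a precaution, give nuclear condensation more weight than cytoplasmic color.

When you write up the experiment, include both results even if they conflict, and say which one supports each statement about maturation.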